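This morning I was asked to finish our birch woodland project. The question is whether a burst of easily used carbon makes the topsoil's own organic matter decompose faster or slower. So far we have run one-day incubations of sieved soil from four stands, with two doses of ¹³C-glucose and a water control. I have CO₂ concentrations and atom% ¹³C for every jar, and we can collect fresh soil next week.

Ordinarily I would partition the CO₂ and call the native share decomposition, but that misses microbes living on glucose while attacking organic matter for nitrogen. Native respiration can dip while gross nitrogen mineralisation increases severalfold.

Next week I'll therefore measure both together. Every gas jar gets three partners with the same treatment and moisture, plus 99 atom% ¹⁵NH₄Cl at about 3 mg N/kg. More nitrogen could mute the response. I'll extract the partners with 1 M KCl at 0, 4 and 24 hours, then determine ammonium-N (M) and its ¹⁵N atom% excess (E) after diffusion.

For an interval t, gross mineralisation is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). Writing A for atom% ¹³C, native CO₂ is total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

If both move the same way relative to water, I have a stronger case. If respiration sinks and mineralisation grows, I'll describe decoupling and won't say decomposition slowed. Nor will I have proved acceleration, because microbial turnover releases ammonium too. The pattern has little testing behind it, so I'll check each stand separately.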